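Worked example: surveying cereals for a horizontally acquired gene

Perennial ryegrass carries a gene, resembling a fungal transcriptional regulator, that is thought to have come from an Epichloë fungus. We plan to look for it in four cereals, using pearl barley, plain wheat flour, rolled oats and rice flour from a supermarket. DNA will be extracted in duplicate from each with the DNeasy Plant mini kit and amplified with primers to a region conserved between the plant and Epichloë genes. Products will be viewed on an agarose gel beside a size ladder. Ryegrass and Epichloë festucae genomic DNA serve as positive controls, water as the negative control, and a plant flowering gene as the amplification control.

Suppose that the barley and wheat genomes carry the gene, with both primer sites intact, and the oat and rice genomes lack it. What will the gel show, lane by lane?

Barley and wheat should give the target band, and oats and rice should not.

Because the primers also recognise the fungal gene, fungal DNA in the food could in principle mimic a plant copy. This would change the pattern only in oats or rice, since barley and wheat give a band anyway. Epichloë lives in forage and wild grasses and does not normally infect these crops. Its relative, ergot, can infect oats, but milling grain is cleaned and dehulled, and any remaining trace would also need a matching gene with both primer sites conserved. A false band is therefore unlikely.

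Beside the ladder, the ryegrass and E. festucae lanes will each show a band of the predicted size. Both barley lanes and both wheat lanes will show a band at about the ryegrass position. Both oat lanes, both rice lanes and the water lane will be empty. The flowering gene will amplify from ryegrass and all four cereals, but not from the fungus or water, confirming that the oat and rice DNA was amplifiable. The expected pattern holds.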